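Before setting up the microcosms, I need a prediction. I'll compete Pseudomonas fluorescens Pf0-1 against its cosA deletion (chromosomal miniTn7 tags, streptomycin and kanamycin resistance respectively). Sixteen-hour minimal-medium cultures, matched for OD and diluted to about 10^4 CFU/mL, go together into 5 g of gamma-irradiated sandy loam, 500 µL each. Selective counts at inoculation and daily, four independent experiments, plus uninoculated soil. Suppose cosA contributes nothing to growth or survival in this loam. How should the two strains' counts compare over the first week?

Each strain enters at about 5,000 CFU, or 1,000 per gram of soil. Matching OD does not guarantee equal viable numbers, but any offset from culturing or dilution appears in the inoculation counts and can be divided out. In the irradiated loam, both strains then draw on the same nutrients without predators or resident competitors, and the uninoculated soil checks for resistant survivors.

The tags could separate the strains during growth if one costs more than the other. A rise to roughly 10^6 to 10^7 CFU per gram takes 10 to 13 doublings. A growth rate difference of 1 to 2% would shift the ratio by only about 7 to 20% over that span, whereas a twofold shift would need a difference approaching 10%. That is unlikely for single-copy cassettes at the same neutral Tn7 site. These insertions are also stable, so marker loss or transfer should remove or misassign very few cells.

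At extraction, some cells stay attached to particles or emerge in clumps, but neither marker should alter adhesion, so these losses lower both counts together. On the plates, starved cells might recover less well on one antibiotic. However, they already carry their resistance enzymes, and one strain would have to lose half its colonies to create a twofold gap. A small offset is more plausible, and comparing the summed selective counts with a nonselective count would reveal a substantial loss.

The two strains should therefore track each other throughout the week, rising by several orders of magnitude over the first few days and then levelling off together. The mutant to wild-type ratio should stay near its measured starting value, approximately 1:1, giving a competitive index close to 1.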